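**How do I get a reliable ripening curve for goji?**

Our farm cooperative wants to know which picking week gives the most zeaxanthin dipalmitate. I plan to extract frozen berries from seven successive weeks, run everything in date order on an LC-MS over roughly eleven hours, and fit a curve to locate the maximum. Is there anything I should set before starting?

**Best answer:** Put your sample tray at 20 °C, which keeps this ester's signal level. People tend to chill carotenoids, but goji extracts sitting at 10 °C shed around a tenth of their zeaxanthin dipalmitate signal per hour. Your later harvests would suffer most, which could shift the apparent maximum earlier and have everyone picking too soon.

If you later track other very apolar esters, test chilled against 20 °C aliquots over a full run before trusting the cooler. For this curve, use 20 °C from the first injection.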